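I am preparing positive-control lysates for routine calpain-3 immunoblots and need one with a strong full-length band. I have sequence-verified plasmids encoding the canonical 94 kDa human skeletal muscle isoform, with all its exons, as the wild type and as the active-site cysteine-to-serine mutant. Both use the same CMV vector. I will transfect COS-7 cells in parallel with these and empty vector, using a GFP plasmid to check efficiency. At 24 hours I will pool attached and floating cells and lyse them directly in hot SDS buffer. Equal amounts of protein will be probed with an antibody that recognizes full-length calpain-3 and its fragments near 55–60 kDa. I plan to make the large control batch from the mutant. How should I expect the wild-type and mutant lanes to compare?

Calpain-3 is unusually good at destroying itself. The full muscle isoform carries the IS1 and IS2 insertions that support rapid autolysis, and it needs little or no rise in calcium to begin cutting. COS-7 cells also lack the muscle's sarcomeric titin, which is thought to help restrain it. A splice variant missing exon 6 could be much more stable, but your verified sequence excludes that. Your wild type should therefore be cleaving itself throughout the expression period, while replacing the catalytic cysteine removes that route of loss.

Hot SDS will stop proteolysis during extraction, but it cannot restore protein already cut inside the cells. Because your antibody sees the 55–60 kDa products, you should be able to distinguish autolysis from a failure to express. Those fragments are themselves degraded, though, so their intensity need not make up for the missing full-length signal.

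Could the lanes differ for some duller reason? The constructs share a vector and promoter and are transfected in parallel, and GFP will reveal a poor transfection. An active protease might make the expressing cells detach, but pooling the floaters keeps them in the sample. The empty-vector lane will identify any endogenous or cross-reacting bands. None of these is likely to reverse the comparison.

As for the mutant's suitability, one cysteine-to-serine substitution will not noticeably alter migration, and it is very unlikely to affect an antibody that recognizes both the intact protein and its fragments. Other cellular proteases may nick a little of it, which would hardly matter for a control intended to mark the full-length position.

Expect a strong 94 kDa band with little fragment signal from the mutant, and a faint or even undetectable 94 kDa band from the wild type, with most of its signal near 55–60 kDa. I am confident of that direction, although less sure how much intact wild type will remain. Go ahead and make the large batch from the mutant as planned.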